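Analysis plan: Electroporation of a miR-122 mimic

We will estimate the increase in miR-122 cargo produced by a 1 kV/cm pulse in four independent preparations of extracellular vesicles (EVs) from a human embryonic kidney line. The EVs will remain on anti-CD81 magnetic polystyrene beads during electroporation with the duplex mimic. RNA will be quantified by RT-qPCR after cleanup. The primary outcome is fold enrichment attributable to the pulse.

A hasty estimate would count bead-bound mimic as cargo and understate fold enrichment. Mimic adsorbs to these coated beads and partly persists through washing and RNase, raising pulsed and unpulsed readings alike.

To reduce this background, every preparation will be blocked before mimic addition with 25 µg/mL poly(A) in electroporation buffer for 5 minutes at room temperature. Each will then be split into pulsed and unpulsed halves that receive identical cleanup, including RNase A. With ΔCt defined as Ct(miR-122) − Ct(U6), we will report 2^(ΔCt unpulsed − ΔCt pulsed) for each blocked pair.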